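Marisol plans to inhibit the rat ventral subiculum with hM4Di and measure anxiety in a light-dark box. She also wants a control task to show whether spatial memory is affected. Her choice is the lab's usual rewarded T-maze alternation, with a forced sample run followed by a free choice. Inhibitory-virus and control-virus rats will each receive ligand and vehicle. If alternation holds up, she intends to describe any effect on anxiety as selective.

Add sessions in which the maze is rotated between sample and choice. Chemogenetic inhibition of the dorsal subiculum leaves ordinary alternation looking normal while impairing the rotated version. The ventral subiculum might behave differently, but Marisol cannot rest a claim of selectivity on a task that misses a deficit in the neighbouring region.

She should use a cross maze among visible landmarks and pretrain both versions. On rotated trials, she starts the rat from the south and forces it east or west. She then lifts it out, turns the maze unpredictably by 90° or 180° in either direction, and blocks whichever arm faces north. The rat starts from the south again and earns food at the room location opposite the sample.

The two kinds of session should be interleaved, with equal delay and handling and with drug order counterbalanced. She should keep rotation if controls remain well above chance and it brings out a larger deficit, and drop it if the ordinary task shows the deficit equally well. I would approve the plan once both versions are in the training schedule.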